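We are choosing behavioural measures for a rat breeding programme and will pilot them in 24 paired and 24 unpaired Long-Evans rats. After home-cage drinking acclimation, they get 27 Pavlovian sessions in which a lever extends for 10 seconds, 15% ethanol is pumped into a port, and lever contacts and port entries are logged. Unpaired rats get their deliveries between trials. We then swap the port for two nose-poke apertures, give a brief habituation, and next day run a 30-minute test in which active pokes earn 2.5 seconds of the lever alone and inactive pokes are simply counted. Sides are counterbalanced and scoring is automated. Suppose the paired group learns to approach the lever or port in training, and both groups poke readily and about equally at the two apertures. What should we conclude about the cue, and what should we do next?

Approach that develops in paired rats beyond the unpaired level would show that the lever predicts ethanol, and approach to the lever itself would suggest that it has become attractive. The nose-poke test asks whether it can also reinforce a new action. Equal responding would leave that undemonstrated, but would be weak evidence that the cue lacks such value.

Side bias and scoring error are poor explanations, given counterbalancing and automation, and ready poking rules out inactivity. A moving lever can be mildly rewarding in itself, but that should favour the active aperture in both groups. A mixture of lever and port approachers could dilute an effect, which your training records would reveal, although a strong subgroup should still pull the paired mean towards the active side.

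The likelier risk is that background poking hides the effect. Rats explore holes spontaneously, and both groups have spent 27 sessions collecting ethanol from an opening that these apertures now replace. Brief habituation may exhaust neither curiosity nor ethanol seeking, leaving just 30 minutes to discover which hole produces the lever. Those indiscriminate pokes should decline with further exposure, while a valued cue should sustain the active ones. Findings on the need for repeated tests are mixed, though, as laboratories using food cues commonly see the effect in the first session. I am only moderately confident that a preference would emerge, because the cue is also extinguishing, but breeding on the first session's score could easily select for exploration.

Keep the same rats and repeat the identical test on three more days, with each rat's active side unchanged and no ethanol, deciding beforehand to compare the active-minus-inactive difference between groups across all four sessions. A larger preference in paired rats would support conditioned reinforcement. If none appears as background poking falls, leave this measure out of the breeding programme and take forward the Pavlovian approach scores.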